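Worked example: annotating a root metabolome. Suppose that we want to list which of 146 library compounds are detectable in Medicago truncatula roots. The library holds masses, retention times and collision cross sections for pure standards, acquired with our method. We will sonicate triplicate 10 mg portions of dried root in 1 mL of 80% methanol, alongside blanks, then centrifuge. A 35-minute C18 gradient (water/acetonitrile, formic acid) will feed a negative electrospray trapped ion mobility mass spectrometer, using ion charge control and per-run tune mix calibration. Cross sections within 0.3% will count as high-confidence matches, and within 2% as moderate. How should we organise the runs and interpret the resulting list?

The runs need to keep extracts comparable with the library. Calibrate, condition the column with pooled extract, then inject the three extracts in random order. Include extraction blanks, solvent injections to check carryover, and a few library standards at the beginning and end to check retention drift.

Could other root compounds crowd the trap and shift cross sections away from the pure-standard values? That requires a large stored charge. Here the gradient spreads the extract over 35 minutes, and charge control limits filling when abundant compounds elute. Any remaining shift should be roughly a few tenths of a percent at most, comparable to ordinary repeatability. That might move a borderline match from high to moderate confidence, but both stay on the list, so the plan stands.

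For each candidate, require agreement in mass (say 5 ppm) and retention time (say 0.1–0.2 minutes), using the same adduct as the library. Keep features present in all three extracts at several times the blank signal, then grade them by mean cross section. Merge adducts and in-source fragments, and group any isomers that the three measurements cannot separate.

Report matches within 0.3% as high-confidence identifications, those between 0.3% and 2% as moderate, and the remainder as not detected under these conditions. The two matched tiers together are your list of library compounds detectable in these roots.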